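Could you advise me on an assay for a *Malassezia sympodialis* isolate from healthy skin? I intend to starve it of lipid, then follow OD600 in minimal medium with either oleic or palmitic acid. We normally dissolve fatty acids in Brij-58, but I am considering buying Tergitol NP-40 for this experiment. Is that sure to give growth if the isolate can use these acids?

No, but start with it. In minimal medium, Brij-58 can make usable acids look unusable to starved *M. furfur* and, on thinner evidence, *M. pachydermatis*. Tergitol supports both species with either acid, but yours may differ.

Supply each acid at 1 mM in 1% Tergitol. Count only growth above Tergitol alone, because carried-over lipid may support a little. Before trusting a negative, compare 1% Tergitol, 1% Brij and no detergent, each with and without 1 mM oleic acid, alongside modified Dixon medium. If only Dixon works, try 2 g/l ox bile in Tergitol or a richer base.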